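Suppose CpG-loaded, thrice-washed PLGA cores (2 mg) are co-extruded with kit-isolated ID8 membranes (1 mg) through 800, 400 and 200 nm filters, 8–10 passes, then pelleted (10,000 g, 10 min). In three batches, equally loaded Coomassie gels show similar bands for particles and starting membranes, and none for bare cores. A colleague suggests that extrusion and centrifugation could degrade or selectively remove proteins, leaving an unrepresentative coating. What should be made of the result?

Extrusion coating and its gel check were developed largely with red cell membranes on PLGA. They rely on flexible bilayers with firmly anchored proteins, and on cores that contribute no bands. ID8 membranes are more heterogeneous but share those properties, and the blank core lane excludes staining from the polymer, cargo or stabiliser.

Degradation or selective removal would matter if it affected a substantial share of the proteins. Extrusion does not break peptide bonds, while appreciable proteolysis or fractionation would produce missing bands, smears or altered relative intensities. None is reported in three batches. Equal loading conceals overall losses, but these affect yield rather than composition.

Free membrane could also accompany the particles into the pellet. However, extruded, water-filled vesicles sediment several times more slowly than solid PLGA of similar size, so this short spin favours cores and attached material. Some carryover is plausible, but is unlikely to account for the whole pattern.

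The result should be accepted as good evidence that the particle preparation retains a broadly representative set of the abundant ID8 membrane proteins, and it gives no support to the colleague's concern. Claims about a particular scarce antigen, protein orientation or complete surface coverage would need their own measurements.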